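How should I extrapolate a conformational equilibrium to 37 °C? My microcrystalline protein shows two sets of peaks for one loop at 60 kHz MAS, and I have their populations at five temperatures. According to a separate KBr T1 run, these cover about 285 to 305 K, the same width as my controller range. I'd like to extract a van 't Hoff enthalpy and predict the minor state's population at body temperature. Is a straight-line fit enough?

A line may do, but verify the temperatures first. In this region T1 can report a range 1.5 times the real one, which would shrink your enthalpy by roughly a third. It can also differ from the KBr shift thermometer by around 10 K, so you may not know where 37 °C lies. Matching the controller's width is no safeguard, as sample heating can differ between settings. Some labs find better agreement than others, so check yours.

Revisit at least three settings with the original spin rate and flows, acquiring both bromine T1 and shift. After removing field drift, calculate T = T_ref − (δ − δ_ref)/0.025 against a slow-spinning point of known temperature. Then seal neat methanol in a rotor and convert the ppm distance Δ between its peaks with T = 409.0 − 36.54Δ − 21.85Δ² (about 180–330 K).

Examine offsets and widths separately. When a second method backs methanol's width to 1–2 K, fit ln K against 1/T on the methanol scale and evaluate at 310 K. When none agree, fit each scale and publish the range of enthalpies and populations.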